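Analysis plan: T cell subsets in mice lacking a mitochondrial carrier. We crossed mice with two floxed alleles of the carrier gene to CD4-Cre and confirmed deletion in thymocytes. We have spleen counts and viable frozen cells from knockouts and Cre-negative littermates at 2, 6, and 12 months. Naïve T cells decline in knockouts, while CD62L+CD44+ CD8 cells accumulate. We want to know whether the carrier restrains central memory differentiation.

The primary analysis will establish whether the accumulating cells are mutant. Rare cells escape CD4-Cre, and when mutants dwindle, these escapees can multiply and become CD44-high. Neither thymic deletion nor virtual memory markers exclude this.

We will sort naïve, CD62L−CD44+, and CD62L+CD44+ cells from both CD4 and CD8 lineages at each age, including subsets whose frequencies look normal. Genomic PCR will distinguish floxed from deleted alleles.

Where both bands appear, qPCR will give the retained allele fraction, r = 2^(−ΔΔCt), with the floxed exon normalized to an unaffected locus and to Cre-negative floxed cells. The fraction of cells with an intact copy lies between r and min(2r, 1). We will subtract these cells from absolute counts and report mutant numbers as ranges.

If the population retains the gene, we will report mutant cell loss with compensatory outgrowth, making no claim about memory differentiation. Separating poor survival from poor proliferation will require further work on verified mutant cells from young mice. If deletion is complete, altered differentiation and homeostatic expansion of mutants will both remain candidates.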